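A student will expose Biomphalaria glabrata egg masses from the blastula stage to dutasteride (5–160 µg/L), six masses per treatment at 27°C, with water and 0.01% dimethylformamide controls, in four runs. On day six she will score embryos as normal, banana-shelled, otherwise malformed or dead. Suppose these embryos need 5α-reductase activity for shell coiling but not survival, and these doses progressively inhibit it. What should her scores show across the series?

Let's start with what inhibition does to one embryo. If the enzyme is needed for coiling but not survival, the embryo keeps growing and laying down shell, but that shell extends in an open curve. Exposure from the blastula stage precedes shell formation, and by day six at 27°C normal embryos should be coiled enough for us to see the difference.

Could general toxicity hide the phenotype at the top doses? It would have to kill or arrest many embryos before their shells became scorable. Our highest dose is only about 0.3 µM, and we have no particular reason to expect extensive off-target lethality there. The solvent, at 0.01%, is also unlikely to matter and has its own control.

We might also lose some of this lipophilic drug to the vessel or egg jelly. That would shift the curve along the nominal concentration axis, but since we are given that these doses progressively inhibit the enzyme, it wouldn't remove the trend.

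So her scores should show a dose-dependent rise in banana-shelled embryos and a matching fall in normal ones, possibly levelling off at the highest doses. Both controls should be mostly normal, with essentially no banana shells. Deaths and other malformations should stay near control levels throughout. We can't predict the half-effect concentration from the information given, but the pattern should be living embryos that increasingly fail to coil.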